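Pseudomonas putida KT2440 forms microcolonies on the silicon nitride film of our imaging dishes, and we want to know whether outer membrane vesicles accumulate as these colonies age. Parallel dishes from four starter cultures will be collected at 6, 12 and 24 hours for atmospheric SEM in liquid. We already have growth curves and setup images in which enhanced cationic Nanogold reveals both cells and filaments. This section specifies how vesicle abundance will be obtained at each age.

**Rationale.** The decisive choice is to counterstain lipid before counting. Visible filaments do not establish that vesicles are detectable, since surface gold seems to give these tiny objects insufficient contrast. Relying on it could flatten a true rise over time. Every time point will therefore receive a modified NCMIR stain, in which thiocarbohydrazide links two rounds of osmium and uranium and lead strengthen the signal.

**Day one.** Work proceeds under a fume hood at room temperature. Each labeling, enhancement or staining treatment ends with three distilled water washes of three minutes. Colonies are fixed for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4), then rinsed. They receive 20 minutes of 6 µM cationic 1.4 nm Nanogold and 10 minutes of gold enhancement.

Following a wash in 0.15 M cacodylate with 2 mM calcium chloride (pH 7.4), they spend 20 minutes in the same buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide. Next come 20 minutes in filtered 1% thiocarbohydrazide and 30 minutes in 2% aqueous osmium tetroxide. Dishes then stay overnight at 4 °C in 2% aqueous uranyl acetate.

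**Day two.** Staining finishes with 2 minutes in 0.4% lead citrate. Washed samples are covered with roughly 10 mg/mL glucose to scavenge radicals and imaged at 30 kV, at no more than about 20,000×.

**Validation.** The benefit has only qualitative, single-species support. Before interpreting sparse early fields, we will verify that purified vesicles appear, using paired gold-only and counterstained dishes. Uninoculated medium will be stained to reveal deposits, and budding will be confirmed by negative-stain TEM.

**Reporting.** We will plot vesicles per cell and per 100 µm² against age. Imaging reaches only about 2–3 µm above the film, so overall release needs a separate assay of the supernatant.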